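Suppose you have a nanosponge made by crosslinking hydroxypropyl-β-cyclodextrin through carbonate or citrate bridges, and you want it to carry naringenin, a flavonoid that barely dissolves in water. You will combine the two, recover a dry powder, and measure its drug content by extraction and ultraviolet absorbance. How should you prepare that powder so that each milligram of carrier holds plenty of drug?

Many of you will suggest water, because it favours cyclodextrin binding. But stirring in water and freeze-drying the supernatant gives about a tenth of the loading you get by soaking in ethanol and filtering. Ethanol may help by dissolving all the drug, or much of the gain may come from keeping the bulk polymer. Your choice is the same either way. Dissolve naringenin at 10 mg/mL in absolute ethanol, add carrier at 5 mg/mL, and stir for 48 hours in the dark. Then filter, and dry the solid for 72 hours at 25 °C.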